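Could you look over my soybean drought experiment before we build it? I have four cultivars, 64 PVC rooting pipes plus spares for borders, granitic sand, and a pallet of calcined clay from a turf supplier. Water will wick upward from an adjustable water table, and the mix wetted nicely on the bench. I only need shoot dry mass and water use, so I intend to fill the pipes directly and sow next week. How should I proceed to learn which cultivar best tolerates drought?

Each shoot mass you record will reflect the container and medium as well as the water supply. Soybean in bare PVC can grow stunted and shallow-rooted, which would compromise even your controls. Put polyethylene liners in all the pipes, although you will not harvest roots. Include the borders so that they shade their neighbors normally. This advice rests on one soybean system, with no established cause, and you can check it by comparing shoots and rooting depth in replicated lined and unlined pipes.

Also postpone the main sowing until you have raised soybean to maturity in that clay. Some products wet nicely yet cause leaf necrosis and early death.

Once the clay passes, follow this plan.

1. Blend 60% sand with 40% clay by volume.
2. Cap lower pipes 10 cm wide and 40–60 cm tall. Add 5 cm of gravel at the inlet, fill with mix, and attach a sight tube and reservoir-fed float valve.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
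4. Insert the liner with its bottom open so that mix touches mesh. Tap as you fill.
5. Set the water table 2 cm below the mesh, saturate from above, and drain until moisture stabilizes, about four days.
6. Sow, cap until emergence, and mulch with 1 cm of gravel.
7. After establishment, lower the drought tables to levels chosen from a plot of moisture against height above the water. Expect a 20-cm drop to cost very roughly two-fifths of shoot mass.
8. Multiply the fall in reservoir level by reservoir cross-sectional area to obtain water use, omitting about four days after each adjustment. Confirm steady moisture profiles and negligible loss after shoot removal.
9. Inspect rooting depth in several controls. If they are stunted, check liner and clay, then surface moisture. A dry top may call for shorter columns.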